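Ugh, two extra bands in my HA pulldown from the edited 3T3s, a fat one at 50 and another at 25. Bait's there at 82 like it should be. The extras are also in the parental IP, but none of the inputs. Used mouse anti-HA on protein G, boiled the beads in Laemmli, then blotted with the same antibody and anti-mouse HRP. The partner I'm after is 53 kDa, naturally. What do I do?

Those are almost certainly the heavy and light chains of your IP antibody. Boiling releases them from the beads and your anti-mouse secondary detects both, which is why they're in the parental IP but not the inputs. Your pulldown is working.

To see the 53 kDa partner, I'd try these in order:

1. Probe for it with a rabbit primary and an anti-rabbit secondary cross-adsorbed against mouse IgG. You can use leftover sample.
2. If your partner antibody is mouse, use a light-chain-specific secondary, which leaves only the 25 kDa band. TrueBlot or VeriBlot also works, provided the sample is fully reduced and boiled.
3. If the heavy chain still interferes, switch to covalently coupled anti-HA beads. Elute with 1 mg/mL HA peptide, twice for 15 minutes at 37°C, or with nonreducing sample buffer for 10 minutes at 65°C, adding DTT after removing the beads. Crosslinking your own antibody to protein G with BS3 or DMP is another option.

Run a 10% gel well out, with input, parental IP and an antibody-plus-beads control without lysate. A real partner should be enriched in the edited IP over both controls. Use a fresh membrane and probe for the partner before HA, since leftover heavy chain signal can survive stripping.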